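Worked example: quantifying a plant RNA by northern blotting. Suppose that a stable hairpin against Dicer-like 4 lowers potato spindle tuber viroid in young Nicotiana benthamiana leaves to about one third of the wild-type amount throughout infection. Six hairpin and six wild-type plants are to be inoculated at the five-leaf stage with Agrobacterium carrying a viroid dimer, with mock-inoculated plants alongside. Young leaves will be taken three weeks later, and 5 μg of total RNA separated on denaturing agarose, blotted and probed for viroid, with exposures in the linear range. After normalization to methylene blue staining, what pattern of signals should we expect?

A northern signal in the linear range is proportional to the amount of target RNA on the membrane, so the stated difference should carry through unless sampling or normalization distorts it.

One possibility is that the probe detects dimer transcripts made from the Agrobacterium construct, adding a similar signal to both genotypes and compressing the ratio. Those transcripts are produced in the infiltrated tissue, however, whereas young leaves collected three weeks later contain viroid that has spread and replicated. Any contribution from the inoculum should be negligible, and a full dimer transcript would also run above the monomer on a denaturing gel.

Another possibility is that the loading reference differs between genotypes. Methylene blue mainly stains ribosomal RNA, and infection or Dicer-like 4 knockdown could alter leaf physiology. Yet equal masses of total RNA are loaded, and ribosomal RNA makes up most of that mass in both groups, while the viroid contributes very little. Erasing the difference would require a roughly threefold systematic error in the reference, which is implausible for comparable young leaves and would be obvious on the stained membrane. Timing poses no separate difficulty, because the reduction is stated to hold throughout infection.

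The expected pattern is therefore a clear full-length viroid band, at about 360 nucleotides, in both inoculated groups, with the normalized signal in hairpin plants averaging about one third of that in wild type. If wild type is set to 1, the hairpin plants should scatter around 0.33, a reduction of about 67%. Fainter multimeric forms may appear higher in the lanes. Mock-inoculated plants should show no viroid band, and the stained ribosomal bands should be similar across all lanes.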